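When isolating endocardial or valve-like cells from human iPSC cultures, it is natural to collect all CD31+ CD144+ cells. However, even a valve differentiation, the Cai protocol (CHIR-99021 and BMP4, then VEGF-165 and forskolin), yields a CD31+ CD144+ pool that expresses the vascular marker claudin-5 (CLDN5) as well as the endocardial marker LEPR, the leptin receptor. On day 6, live sorting splits this pool into LEPR+ CLDN5− and CLDN5+ fractions, and both survive replating.

In human fetal heart, LEPR RNA is enriched in endocardium, including valve endothelium, while CLDN5 RNA is strong in vascular endothelium and essentially absent from endocardium. The endocardial versus vascular RNA pattern also holds in human cardiac spatial data and in iPSC-derived cells from a separate endocardial protocol.

RNA for the classic endocardial marker NPR3 is present in chamber endocardium but undetected in valve endothelium in both perinatal mouse and human fetal hearts. Avoid it as the positive marker when you want valve cells.

A likely explanation for the two fractions is that the pool mixes endocardial and vascular cells, although it could be one immature population with graded marker expression. It isn't established that the sort enriches endocardium or captures valve cells. Don't assume the fractions behave differently, either: both express high H19 and turn spindle-shaped when it is knocked down, with only minor differences in marker response.

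To obtain the two fractions:

1. Stain dissociated cells with CD144-FITC at 1:25 (BioLegend 376510), LEPR-PE at 1:25 (R&D Systems FAB867P) and CLDN5-APC at 1:100 (AntibodySystem FHA14113). CD31 can be omitted in this protocol, as all CD144+ cells carry it.
2. Stain unfixed vascular cells known to express CLDN5 as a positive control.
3. Gate live CD144+ cells, and set the LEPR and CLDN5 boundaries with fluorescence-minus-one controls.
4. Collect LEPR+ CLDN5− cells as the candidate endocardial fraction. Keep CLDN5+ cells and some of the total CD144+ pool for comparison.

Pilot the sort on your own culture, as its transfer across lines, protocols and harvest days isn't established. Compare both fractions and the pool by qPCR for LEPR, CLDN5 and genes you did not sort on: ADGRG6, ART4 and TMEM108 for endocardium, and PDGFB, A2M and PREX2 for vascular cells. Confirm valve gene expression before saying that a fraction includes valve cells.

The plain CD31+ CD144+ sort remains appropriate when generic endothelium will do. When you need endocardium, try the LEPR+ CLDN5− gate first, and call the cells endocardial-enriched only if the independent genes separate as predicted and improve on the pool.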